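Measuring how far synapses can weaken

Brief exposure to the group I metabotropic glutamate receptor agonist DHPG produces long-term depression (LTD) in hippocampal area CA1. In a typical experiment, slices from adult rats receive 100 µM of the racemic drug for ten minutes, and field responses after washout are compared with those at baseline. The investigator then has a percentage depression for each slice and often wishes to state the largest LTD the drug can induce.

The concentration, 100 µM, nearly saturates receptor assays but yields only about half-maximal LTD. The EC50 for depression is roughly 120 µM in dorsal slices and 70 µM in ventral slices. To measure the maximum, use about 1 mM, preferably within a series of vehicle, 10, 30, 100, 300 and 1,000 µM in separate slices. Add 3 mM for dorsal tissue. These estimates rest on limited evidence, so accept a maximum only when the two highest concentrations give similar LTD and the fitted plateau is well constrained.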